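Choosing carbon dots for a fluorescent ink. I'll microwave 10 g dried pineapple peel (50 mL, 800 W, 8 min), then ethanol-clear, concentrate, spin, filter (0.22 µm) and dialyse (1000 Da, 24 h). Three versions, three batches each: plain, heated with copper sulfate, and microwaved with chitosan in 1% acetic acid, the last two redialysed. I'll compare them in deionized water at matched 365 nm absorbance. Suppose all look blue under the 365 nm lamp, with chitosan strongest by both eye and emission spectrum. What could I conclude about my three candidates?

All three preparations give blue fluorescent material, and the chitosan version is the best candidate for brightness under 365 nm light, provided its lead holds across the three batches.

Matching absorbance means each sample takes up about the same amount of excitation light. A larger integrated emission therefore indicates a higher relative quantum yield, and the spectra confirm that the ranking isn't just my eye favouring one shade of blue.

Could the water be supplying the glow? Deionized water has essentially no visible fluorescence at this excitation. It gives a weak, narrow Raman band near 417 nm, which is negligible beside emission bright enough to see under a lamp. Any trace background would also be shared by all three samples, so it couldn't put chitosan ahead.

I'll take the chitosan version forward into ink formulation and test prints, keeping the plain version as the brightness reference.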